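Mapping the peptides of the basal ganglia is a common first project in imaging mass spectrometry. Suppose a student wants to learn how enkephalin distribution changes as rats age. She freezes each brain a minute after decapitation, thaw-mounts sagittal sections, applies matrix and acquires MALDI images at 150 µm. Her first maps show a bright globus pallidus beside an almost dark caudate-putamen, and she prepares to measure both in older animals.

Such images record whatever the tissue's peptidases have spared. These enzymes work until freezing, survive it, and probably resume on the slide, so the dark region may reflect digestion. The remedy is to heat-stabilize fresh brains. Within one minute of decapitation, start conductive heating at 95 °C, continue until the program has heated the core, and then freeze at −80 °C. Expect about two to six times the signal for many intact peptides, depending on peptide and region. The brain flattens slightly and develops small voids, but these matter little at 150 µm.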